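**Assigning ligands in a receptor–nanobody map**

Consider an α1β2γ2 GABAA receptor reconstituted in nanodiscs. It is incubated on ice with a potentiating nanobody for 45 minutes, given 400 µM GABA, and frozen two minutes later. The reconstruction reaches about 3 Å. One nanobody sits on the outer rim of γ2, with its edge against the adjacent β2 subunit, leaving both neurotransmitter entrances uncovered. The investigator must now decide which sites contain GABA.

Most people would dock a GABA-bound model, see that it fits, and keep both ligands. The concentration is saturating, after all, and nothing covers the entrances. Yet this can overcount by an entire site. A potentiator promotes the agonist-bound conformation, and when supplied first it can apparently tilt a contacted subunit enough to close its pocket before agonist enters.

Begin instead with the sample's history and the footprint. Establish the order and length of the incubations, list every subunit touched, and identify the lids those subunits carry. Here the nanobody came first. Its main partner, γ2, supplies no lid to a GABA site, but the lightly touched β2 does. That subunit's pocket may therefore be closed and empty, whereas the other should be occupied.

Test the prediction in a map refined without symmetry, leaving template ligands out. Adjust the contour until GABA is strong at the untouched β2, then turn to the suspect site. Missing density is meaningful only if the surrounding side chains are resolved about equally well, and even then low occupancy is possible.

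Next, measure subunit tilt and loop C closure relative to agonist-bound and antagonist-bound references, which silent binders can help provide. These measurements establish shape alone.

The decisive control is a matched sample preincubated with GABA, which is also the way to prepare the fully occupied complex. Recovery of the missing density supports kinetic exclusion. A vacancy that persists calls for investigation of competition, negative cooperativity or weak local resolution.

Finally, compare the structures with binding and washout data. GABA may strengthen nanobody binding even though a site stays unfilled on the grid. Likewise, a remote potentiator may leave current decay unaltered, while one that clamps occupied pockets can slow it.

The structural basis for exclusion is narrow, and slowed entry is inferred, so the control is worth making. The effect is less likely with silent or short-lived binders, or after incubation to equilibrium.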